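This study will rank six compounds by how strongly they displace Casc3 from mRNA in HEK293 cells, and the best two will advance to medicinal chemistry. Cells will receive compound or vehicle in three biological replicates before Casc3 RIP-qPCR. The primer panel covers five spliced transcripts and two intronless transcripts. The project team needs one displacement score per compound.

Scores will use matched IgG IPs as background. Casc3 can bind intronless RNAs weakly, so normalizing to them could make a compound that strips both classes appear inactive.

For each amplicon and condition, enrichment will equal Casc3 percent input divided by IgG percent input, with both reported. The score will be log2 enrichment in vehicle minus that in compound, averaged over spliced targets.

Because reports of intronless binding are mixed, those transcripts will be analyzed separately and considered negative only if near IgG and unaffected by Casc3 depletion.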